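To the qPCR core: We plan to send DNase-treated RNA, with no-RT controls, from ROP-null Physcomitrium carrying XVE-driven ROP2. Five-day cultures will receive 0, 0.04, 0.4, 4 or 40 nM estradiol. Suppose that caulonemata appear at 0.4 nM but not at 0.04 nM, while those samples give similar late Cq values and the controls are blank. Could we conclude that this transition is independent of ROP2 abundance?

Genomic DNA would ordinarily be our first suspect, but blank no-RT controls would dispose of that.

Your inference rests on finding no difference near an assay's floor. There, unequal amounts often give similar readings, although cells may respond to them very differently. Your late Cq values could therefore hide the very increase that permits caulonemata, and you would dismiss a real dependence. In this system, doses up to about 0.4 nM can give clearly different plants with barely detectable transcripts.

Please locate the transition by caulonema frequency, and report it by dose. Rescue can unfold entirely below 1 nM, in states only twofold apart, so use 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM. Add 5 nM and 1 µM, as some lines plateau far above 40 nM, and titrate between 1 nM and 1 µM if expression or rescue rises further. Send wild-type RNA too, so we can check whether your maximum falls below the combined ROP family total.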